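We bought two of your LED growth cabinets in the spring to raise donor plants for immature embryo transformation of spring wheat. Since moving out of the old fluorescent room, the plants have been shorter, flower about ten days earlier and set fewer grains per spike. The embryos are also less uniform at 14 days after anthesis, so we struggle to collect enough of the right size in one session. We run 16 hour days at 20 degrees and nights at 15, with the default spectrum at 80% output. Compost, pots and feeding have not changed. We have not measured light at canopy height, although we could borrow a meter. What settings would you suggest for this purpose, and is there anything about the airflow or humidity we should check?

Start with 400 to 500 µmol/m²/s at canopy height, 16 hour days, 18°C days and 13 to 15°C nights. My best guess is that more light, possibly with warmer plants, is hurrying development and leaving fewer grains. Borrow the meter, ideally a quantum sensor suited to LEDs, because 80% output doesn't tell us what the plants receive.

- Map light at the centre and corners, dim to the target, and recheck as plants grow. Rotate pots weekly.
- Log canopy temperature for 48 hours with a shaded probe, correct any offset, and confirm that nights are fully dark.
- If the spectrum is adjustable, use broad white with modest blue, since strong blue shortens plants. Extra far-red adds height but can hasten flowering.
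- Aim for 60 to 70% humidity and gentle leaf movement, with vents clear and no draught on the spikes. Pots may dry faster now, and drought around booting reduces grain set.

If flowering is still early, try 12 to 14 hour days for the first month in one cabinet, which should increase spikelet number.

The embryos may simply be developing faster, so tag each spike at anthesis and check from day 11, collecting at your usual size, typically 1.5 to 2 mm. Using the outer florets of central spikelets and sowing weekly will give more uniform batches.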